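A cartridge used to clean up urine can return nearly all of most compounds, yet only about a tenth of a particular phenolic acid. Possibly the sorbent grips that acid too tightly for ethyl acetate to release it. The extract then misrepresents the urine.

In genome comparisons, keeping only positions successfully read in nearly every individual sounds equally harmless. But variable positions fail most often, so the filter removes real differences and lowers estimated diversity.

The mechanisms differ, but both preparations change the proportions that they were meant to reveal.

**Exercise**

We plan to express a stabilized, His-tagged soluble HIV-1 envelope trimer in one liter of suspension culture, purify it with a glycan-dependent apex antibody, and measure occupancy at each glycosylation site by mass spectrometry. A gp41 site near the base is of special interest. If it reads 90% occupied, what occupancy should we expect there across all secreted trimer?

**Solution**

Molecules must pass a binding test before being counted, so anything associated with passing becomes overrepresented. The antibody corresponds to the cartridge or filter, and poorly bound trimers to the lost acid or variable positions. If those trimers have more empty sites, perhaps because vacancy accompanies misfolding, 90% is too high.

Analogy cannot supply the size. Thin evidence from this protein shows that antibody purification can add around 20 percentage points or more at some sites, even in distant gp41. The answer could therefore be near 90%, or 70% or lower, and no fixed correction is justified.

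To find out, split at least two independent harvests between the antibody and nickel resin. Isolate trimer from the nickel eluate by size exclusion, analyze both preparations identically, and report the tag-purified value for secreted trimer.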